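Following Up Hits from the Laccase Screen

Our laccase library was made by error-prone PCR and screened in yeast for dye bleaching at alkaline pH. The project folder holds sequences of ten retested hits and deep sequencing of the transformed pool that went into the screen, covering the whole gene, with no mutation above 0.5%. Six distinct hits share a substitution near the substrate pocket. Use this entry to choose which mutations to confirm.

Recurrence misleads when a minor template variant has spread through a library before screening, which is normally checked by sequencing a few unselected clones. Our starting pool has already been read deeply, and nothing in it was common. Extra clones would add little, so rank the hits by recurrence as usual.

1. List each hit's changes and count duplicate clones once, so that repeated picks do not inflate the tally.

2. Put the pocket substitution first. Rising from at most 0.5% of the pool to six of ten hits is strong enrichment.

3. Add any other substitutions that group in one region or alter the chemistry in a similar way, because such convergence suggests a useful effect.

4. Make each as a single mutant of a clonally purified, sequence-checked parent, since the original hits carry several changes at once.

5. Compare alkaline bleaching with the parent's in freshly transformed yeast, which excludes host changes as the cause. Pair any candidate that fails alone with the pocket substitution, in case it needs that partner.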